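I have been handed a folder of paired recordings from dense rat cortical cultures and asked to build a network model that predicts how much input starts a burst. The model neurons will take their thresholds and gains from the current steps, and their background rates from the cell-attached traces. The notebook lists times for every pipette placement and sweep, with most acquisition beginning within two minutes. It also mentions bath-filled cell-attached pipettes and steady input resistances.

Fitting everything would probably give me a network that bursts too easily. Sealing mechanically drives a calcium wave into neighbors, temporarily lowering responders' thresholds by around 2 mV. Neither notebook detail reassures me, since this happens with bath-filled tips and unchanged resistance.

I will keep only sweeps, cell-attached ones included, taken at least 5 minutes after the latest nearby seal or attempt, and preferably 10. Those limits are approximate, so I will compare fits using each. If too little survives, I need new recordings with a 10-minute pause before predicting bursts.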